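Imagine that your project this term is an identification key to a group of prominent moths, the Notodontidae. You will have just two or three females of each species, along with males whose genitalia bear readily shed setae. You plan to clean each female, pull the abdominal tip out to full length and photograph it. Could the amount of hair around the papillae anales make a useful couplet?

Before you score that hair, find out whether it is attached. Consider a moth from another family, Micrallo minutus. The female has a pouch on each side of the papillae anales, and a pouch can be crammed with loose setae, probably acquired from her mate. Extend the final segment and most of them are lost. Anyone who first picks up the camera at that point records far less than she carried. Your prominents might do the same, so check your first few females that have anything lodged in them.

Begin with the tip retracted. Leave the brush and syringe on the bench, do not squeeze, and photograph both sides. Next, move the specimen about in fluid as you normally would, without extending it, and take the same views. Finally, extend it slowly while watching through the microscope, and take them a third time. Count the setae released at each stage. The middle set of pictures tells you whether ordinary handling is enough to shift them.

If setae do come away, your first remedy to try is to photograph the contents before the stage that frees them and then gather up what falls. Give each side its own labeled vial. Then make your anatomical images of the extended tip, for example by focus-stacking it in ethanol under glass.

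Now compare the saved setae with male and female setae for length, thickness and shape. That comparison depends on keeping the sexes apart, so never let them share a dish or forceps. Look inside any pouch for sockets, which would suggest that the setae grew there. Examine both sides, too, since a full pouch and an empty one in M. minutus have the same structure.

For your key, build the couplet on structure and attached setae, and report loose contents separately. Where you find neither pouches nor lodged material, prepare the female as usual.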